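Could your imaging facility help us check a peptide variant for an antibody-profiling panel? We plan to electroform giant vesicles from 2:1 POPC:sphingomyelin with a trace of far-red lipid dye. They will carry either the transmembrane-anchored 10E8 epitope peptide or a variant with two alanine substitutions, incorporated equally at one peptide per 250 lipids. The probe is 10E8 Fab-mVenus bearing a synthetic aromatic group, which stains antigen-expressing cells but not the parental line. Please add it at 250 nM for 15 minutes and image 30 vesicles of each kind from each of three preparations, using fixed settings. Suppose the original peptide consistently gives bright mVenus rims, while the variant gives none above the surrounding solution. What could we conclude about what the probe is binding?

The two vesicle populations share their lipids and peptide loading, so I first want to know how much binding a dark rim could hide. At roughly 0.6 square nanometres per lipid, with half the peptides facing outward, there should be about 6,000 accessible epitopes per square micrometre. The solution holds 150 probes per cubic micrometre. Across an optical blur of 0.3 micrometres, that background resembles about 50 probes per square micrometre of membrane. Occupancy of even a few percent should therefore show.

Could fifteen minutes be too short? Filling those sites requires the probe from a layer about 40 micrometres deep, which diffusion crosses in under a minute. Ordinary antibody association rates would give binding within minutes, and the bright original vesicles show that delivery is adequate.

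The aromatic group could drive the Fab into lipid, and unstained parental cells cannot exclude that for this different membrane. But the variant vesicles offer the same bilayer and anchor, so independent sticking through the aromatic group or mVenus should light them too. Dye bleed-through would likewise affect both kinds. Consistency across three preparations makes a bad batch unlikely.

What remains is cooperation. A lipid contact too weak to hold the probe alone could still strengthen binding considerably once the Fab grips the peptide. Also, the alanines might remove direct contacts or change how the epitope sits in the membrane, and these images would look the same either way.

I would go ahead, and read that result as specific recognition of the membrane-anchored epitope, dependent on one or both substituted residues, with no detectable binding to this bilayer alone at 250 nM. I am quite confident of that reading, which supports the variant as a negative control for this probe under these conditions. It would not establish that the probe touches only peptide, or that the aromatic group contributes nothing to its affinity.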